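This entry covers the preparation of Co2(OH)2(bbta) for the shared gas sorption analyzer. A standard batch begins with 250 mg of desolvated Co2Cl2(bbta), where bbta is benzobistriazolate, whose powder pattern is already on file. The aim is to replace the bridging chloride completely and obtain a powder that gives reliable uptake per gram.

1. Cover the solid with 250 mL of 1 M aqueous ammonia for 24 hours at room temperature. Ammonia keeps hydroxide low while continually replacing it. Avoid the published KOH route, which can add significant Co(OH)2, probably by detaching cobalt from the linker.
2. Filter and perform two more identical soaks, because fresh solution removes accumulated chloride.
3. Steep the solid in water for three days, with daily changes, to clear the base. Extend this if the liquid is still basic.
4. Collect it, rinse with methanol, and evacuate at 160 °C for 12 hours to empty the pores. Handle it under nitrogen afterward.
5. Measure chlorine to confirm exchange, and soak again if much remains.
6. Assess purity separately, since a chloride-free powder can still be a mixture. Co(OH)2 appears near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Diffraction can miss it, so also compare carbon and nitrogen with the calculated 23.25% and 27.11%.

Ammonia's advantage is not consistent across laboratories, so run these checks on every batch.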